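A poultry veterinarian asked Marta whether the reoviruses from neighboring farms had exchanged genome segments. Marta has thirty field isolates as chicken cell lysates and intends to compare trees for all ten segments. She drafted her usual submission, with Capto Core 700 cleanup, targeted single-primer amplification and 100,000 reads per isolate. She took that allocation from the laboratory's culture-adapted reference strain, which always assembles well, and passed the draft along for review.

Marta should add chicken rRNA depletion before making cDNA. Resin and amplification alone typically leave field isolates only 1–5% viral, a weakness that an adapted reference can conceal. Her allocation would then buy just a few thousand useful reads per isolate, and missing segments could hide the very exchanges she is seeking. She should hybridize DNA probes to the extracted RNA, targeting host 18S, 28S and mitochondrial RNAs, then apply RNase H, DNase I and bead cleanup. Viral reads usually become the majority, though she should pilot a few isolates before fixing the allocation.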